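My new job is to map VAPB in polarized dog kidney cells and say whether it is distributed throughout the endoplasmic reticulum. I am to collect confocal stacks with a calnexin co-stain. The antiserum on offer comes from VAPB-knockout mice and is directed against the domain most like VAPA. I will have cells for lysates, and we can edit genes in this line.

What would a good calnexin match tell me? It would identify the compartment, but VAPA lives there too.

I am tempted to argue that the mice make VAPA and so wouldn't raise antibodies that bind it. Yet GGA3-null mice produce serum that binds GGA1 on blots despite expressing it, for unknown reasons. That doesn't establish what happens with VAPs in fixed dog cells, so I need to look.

First I need to know what these cells contain. I'll blot polarized cultures beside a VAPB-rich tissue, probing across the family with purified standards. Little VAPB and plenty of VAPA would mean that even a beautiful network could be mostly VAPA.

The deciding experiment is to delete VAPB, then stain parental and null monolayers with identical settings. Anything left isn't VAPB. I'll also blot for unchanged paralogs, because a clone that had lost VAPA could go dark misleadingly.

I'll label the map VAPB only if that control loses the network. Meanwhile, my caption will say that the serum labels the reticulum, possibly through VAPA.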